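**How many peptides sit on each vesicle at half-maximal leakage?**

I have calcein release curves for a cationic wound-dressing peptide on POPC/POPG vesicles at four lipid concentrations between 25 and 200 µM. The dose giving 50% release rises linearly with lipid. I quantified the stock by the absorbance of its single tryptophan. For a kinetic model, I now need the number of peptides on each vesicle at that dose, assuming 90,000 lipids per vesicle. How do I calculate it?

**Best answer**

Multiplying your slope by 90,000 could overcount the peptides severalfold. That line is an equi-activity fit, whose parameters are only apparent, however straight it looks. Its partition coefficient can far exceed one from tryptophan fluorescence. Evidence for this is narrow, so measure your own binding.

Prepare dye-free samples at each half-release condition, matching buffer, temperature and incubation time. Excite at 280 nm, collect full spectra while stirring, and subtract vesicle blanks. Fit a known peptide concentration in buffer with one log-normal band. Fit each sample with two, fixing the free band's position and width while its amplitude and the whole bound band vary.

Free peptide F is the reference concentration times the sample-to-reference ratio of free-band amplitudes. With total peptide P and lipid L, your count is 90,000 × (P − F)/L.

Confirm that the bound band is blue-shifted, F lies between zero and P, and dynamic light scattering shows no aggregation. If your model covers other doses, measure across them and interpolate, because partitioning can rise and fall with either concentration.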